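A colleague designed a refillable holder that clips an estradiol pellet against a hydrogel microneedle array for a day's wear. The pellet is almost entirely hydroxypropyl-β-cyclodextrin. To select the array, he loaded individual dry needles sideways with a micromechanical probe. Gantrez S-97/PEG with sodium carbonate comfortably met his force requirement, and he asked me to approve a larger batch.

I advised waiting. A dissolving cyclodextrin-rich pellet can make these needles leave their tips in skin, which dry force measurements cannot predict. Evidence is limited, so he should test gel and pellet together in his holder, on excised skin, for 24 hours. He should include citric-acid-crosslinked PVA/PVP, the better starting choice, and repeat both with glucose replacing cyclodextrin. Before wiping, he should look under magnification for shortened needles and matching fragments. Breakage only with cyclodextrin argues for rejecting that gel. I will approve a combination that comes out whole.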